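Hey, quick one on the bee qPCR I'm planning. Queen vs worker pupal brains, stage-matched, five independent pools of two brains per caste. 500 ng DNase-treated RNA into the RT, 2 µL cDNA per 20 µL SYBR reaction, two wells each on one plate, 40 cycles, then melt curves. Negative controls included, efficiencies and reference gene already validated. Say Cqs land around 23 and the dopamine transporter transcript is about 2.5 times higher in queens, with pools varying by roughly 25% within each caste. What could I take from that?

It helps to put everything in cycles. A 2.5-fold difference is about 1.3 cycles at good efficiency, and 25% variation among pools is about 0.33 cycles. With five pools per caste, the standard error of the difference is roughly 0.2 cycles, so your effect is about six times its uncertainty.

Could having only two wells let measurement noise distort that? A Cq of 23 usually means thousands of template copies or more, so sampling noise is a few percent at most. Typical well-to-well scatter is roughly 0.1 to 0.2 cycles, and it stays about that size after averaging duplicates and subtracting a similarly measured reference. That noise is already included in your 25% spread, and it is far below the 1.3-cycle effect. A third well would barely change the result.

I also checked whether anything would saturate or inhibit. An input of 500 ng is comfortably within the range of ordinary RT kits. Assuming a 20 µL RT, each well gets at most about 50 ng of RNA equivalent, with the RT mix making up 10% of the volume, which is normally tolerated. Your validated efficiencies and equal inputs make a caste-specific bias of this size unlikely. The signal crosses threshold well before reagents run short, so the plateau later in the 40 cycles does not affect it.

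With clean negatives and single melt peaks, you could conclude that dopamine transporter mRNA is about 2.5 times more abundant, relative to your reference, in queen than in worker brains at this pupal stage. A rough 95% interval is 1.8- to 3.5-fold. That is a solid expression difference and fits caste-specific development of the dopamine system. Whether it reflects more transcript per neuron or a larger share of expressing cells, and whether it produces more transporter protein or faster reuptake, would need localization and functional measurements.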